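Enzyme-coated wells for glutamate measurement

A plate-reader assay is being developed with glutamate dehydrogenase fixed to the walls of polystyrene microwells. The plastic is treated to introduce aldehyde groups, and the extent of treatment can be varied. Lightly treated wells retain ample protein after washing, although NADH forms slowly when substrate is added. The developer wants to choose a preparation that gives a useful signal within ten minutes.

The customary adjustment is to introduce still fewer aldehydes so that the enzyme is less constrained. Its flaw is the assumption that untreated plastic is harmless. Polystyrene adsorbs and can unfold proteins, so exposing more of it may destroy more activity than extra linkages would.

Begin instead with heavily functionalized wells, and include lightly treated wells at the same enzyme concentration and contact time. For each surface, reduce several wells with sodium borohydride and rinse before adding enzyme. Protein retained in these wells reveals adsorption independent of aldehyde coupling.

Wash the plate and rank surfaces by NADH formation per well. Calculate recovery by dividing the rate per milligram of bound protein by the corresponding soluble rate. Ample binding, low recovery and strong retention in reduced wells together call for a hydrophilic coating, such as grafted glucosamine oxidized with periodate.

This guidance is extrapolated from limited evidence on lignin, and the mechanism is inferred. The rates measured on the plate should therefore decide the final treatment.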